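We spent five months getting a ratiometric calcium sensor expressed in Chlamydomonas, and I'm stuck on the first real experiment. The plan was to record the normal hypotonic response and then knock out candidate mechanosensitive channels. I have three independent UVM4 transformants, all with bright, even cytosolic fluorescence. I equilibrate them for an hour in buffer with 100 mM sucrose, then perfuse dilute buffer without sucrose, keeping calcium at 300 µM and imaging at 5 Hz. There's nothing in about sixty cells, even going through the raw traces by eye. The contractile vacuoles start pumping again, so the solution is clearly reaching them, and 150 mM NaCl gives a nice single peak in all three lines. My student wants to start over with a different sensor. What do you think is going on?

My best bet is the strain. UVM4 is cell wall deficient, and such strains can stay silent under hypotonic shock while responding to salt even more readily than walled cells. Contacts between wall and membrane may help the cell sense swelling, though the cause is unproven. Your three transformants all share that background. I'd keep the sensor, since the NaCl peak shows that it reports calcium in these cells.

The quickest test is to load Oregon Green BAPTA and Texas Red dextrans biolistically into a walled strain such as CC-125 and into untransformed UVM4, then run your exact protocol on about twenty cells each. The spikes are small, so count ratio rises over 3% lasting at least two frames, checking unstimulated traces for false positives. If only the walled cells respond, it's the background. To pin it on the wall, strip CC-125 with gametic autolysin and test promptly alongside mock-treated cells, then again after a few hours of regrowth. That matters because UVM4 has also been UV mutagenised and lacks normal flagella.

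If both strains respond with dye, your student has a case, because the hypotonic transients may be too small or brief for the sensor. Lowering the NaCl stepwise and comparing dye with sensor would show whether you need a higher-affinity or faster version. If neither responds, look at the stimulus. Make sure the buffer is diluted about tenfold, so it's close to water. Vacuole pumping shows that the solution arrives, but not how abruptly, so aim for exchange within a few seconds and try starting from 200 mM sucrose.

If it is the background, move the existing construct into a walled strain. UVM4 crosses poorly, so I'd electroporate CC-125 and screen plenty of colonies, or request a walled, mating-competent UVM11 derivative from the Bock lab to keep the good expression. Confirm with dye that the new host responds before transforming it. Dye loading can also carry the project while you make the lines.

Hold off on the knockouts until you have a responding parent, since you can't score the loss of a response that is already absent.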